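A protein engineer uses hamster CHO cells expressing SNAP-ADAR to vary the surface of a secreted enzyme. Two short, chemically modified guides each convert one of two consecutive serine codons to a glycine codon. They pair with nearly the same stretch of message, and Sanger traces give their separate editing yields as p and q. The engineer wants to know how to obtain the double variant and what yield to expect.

A site's yield, G/(A+G) from peak heights, counts transcripts that have been edited, whether or not a guide is still attached.

Suppose the first guide occupies the target for a fraction f of the time. The second guide's editing rate k then becomes roughly k(1−f). Assuming that guides stay bound amounts to setting f at least as high as p, which predicts competition and invites staggering or a dual-site guide.

These guides instead appear to edit and depart. Then f can be small even when p is large, and k barely changes. Each site keeps about its original yield.

It follows that the engineer should first co-transfect both guides in one mix at their validated doses. Independence predicts a double-edit fraction of pq, within the bounds max(0, p+q−1) and min(p, q). Sequencing individual amplicons measures it.

Brief binding is inferred from limited evidence, and the argument assumes sufficient enzyme. Therefore, also pair each guide with a non-overlapping, enzyme-recruiting guide at equal total dose. Loss with every partner calls for titration. Only loss specific to the overlapping pair justifies staggering or redesign.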